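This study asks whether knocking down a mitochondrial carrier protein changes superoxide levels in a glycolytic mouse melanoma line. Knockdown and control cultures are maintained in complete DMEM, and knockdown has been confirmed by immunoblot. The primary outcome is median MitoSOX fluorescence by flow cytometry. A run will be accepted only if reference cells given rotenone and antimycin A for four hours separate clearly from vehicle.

**Reference sample.** The inhibitors will be given without glucose. In complete medium, even high doses may barely move the signal, which would lead us to reject valid runs. Glucose probably protects cells by supplying ATP and NADPH. We expect a large increase only when inhibition and withdrawal coincide.

After two warm PBS rinses, cells will receive glucose-free DMEM containing normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A. Antimycin will be reduced to 1–10 µM if that proves sufficient. Four hours later, cells will be stained for 30 minutes with 5 µM MitoSOX in glucose-free buffer, washed and read promptly.

**Qualification.** Because this glucose dependence is not seen consistently across laboratories, the first run will cross vehicle or inhibitors with glucose present or absent. Each median will be divided by that of vehicle with glucose. Withdrawal will be retained if it is needed for clear separation.

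**Gating and specificity.** A compatible viability dye will exclude dead cells. Suppression by SOD2 overexpression will identify the signal as superoxide, whereas cell death will not count as evidence.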